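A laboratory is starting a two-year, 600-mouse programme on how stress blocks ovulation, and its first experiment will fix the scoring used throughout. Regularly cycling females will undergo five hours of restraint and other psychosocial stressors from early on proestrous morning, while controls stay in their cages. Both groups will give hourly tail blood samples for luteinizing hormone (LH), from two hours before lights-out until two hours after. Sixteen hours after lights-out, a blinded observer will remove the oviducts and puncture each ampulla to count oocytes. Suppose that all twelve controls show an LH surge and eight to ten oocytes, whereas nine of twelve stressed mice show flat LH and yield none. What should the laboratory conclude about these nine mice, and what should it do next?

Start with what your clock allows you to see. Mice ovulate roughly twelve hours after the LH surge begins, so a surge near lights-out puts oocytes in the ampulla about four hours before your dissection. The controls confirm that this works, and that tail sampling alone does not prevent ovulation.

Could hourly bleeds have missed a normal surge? That is unlikely, since they caught it in every control. But both measurements assume that stressed mice keep the same schedule. Stress began early in the morning, and nothing was sampled until two hours before lights-out. If ovulation were brought forward to around lights-out, the oocytes would be about sixteen hours old at dissection instead of four. Oocytes stay in the ampulla only temporarily, shedding their cumulus and moving towards the uterus, so puncturing it could yield nothing from a mouse that had ovulated. A long delay would also give flat LH and an empty ampulla.

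You can therefore conclude that normally timed ovulation was disrupted in these nine. Early, delayed and blocked ovulation remain unresolved, and the nine need not share one explanation. Even a minority ovulating early would build a systematic error into 600 mice.

Before fixing the scoring, repeat a small stressed and control cohort, removing both oviducts intact at hour sixteen. Whenever an ampulla is empty, tease open the whole oviduct and record oocyte number and position. Oocytes further down would suggest early ovulation, without identifying its trigger. Check any ovaries saved from the nine for fresh corpora lutea. Score two fully searched, empty oviducts as no ovulation detected by collection, since a later one remains possible.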